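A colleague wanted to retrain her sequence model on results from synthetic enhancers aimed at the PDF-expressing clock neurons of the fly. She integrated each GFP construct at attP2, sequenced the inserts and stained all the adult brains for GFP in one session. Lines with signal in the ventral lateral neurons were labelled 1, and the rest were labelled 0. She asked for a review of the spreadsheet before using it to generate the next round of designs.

The zeros are not ready for training. Each claims that the neurons were present and the enhancer stayed off, yet a line whose neurons had disappeared or changed identity would look equally dark. Sequencing, attP2 and bright sister lines cannot separate these cases. The model could learn to avoid functional sequences while a harmful phenotype goes unnoticed.

She should co-stain about ten age-matched brains per line for PDF and GFP in separate channels, including a positive line to establish normal cell number and intensity. Stacks should span the whole ventral lateral cluster.

GFP in PDF-positive cells earns a 1. Normal PDF without GFP earns a 0 for that stage. A line lacking both is inconclusive and should receive no activity label for training. She should check its staining, then try a second marker and an independent transformant, since missing PDF proves neither cell death nor that the construct is responsible.

Inconclusive lines still belong in her report, with brain counts, and in the denominator of the success rate.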